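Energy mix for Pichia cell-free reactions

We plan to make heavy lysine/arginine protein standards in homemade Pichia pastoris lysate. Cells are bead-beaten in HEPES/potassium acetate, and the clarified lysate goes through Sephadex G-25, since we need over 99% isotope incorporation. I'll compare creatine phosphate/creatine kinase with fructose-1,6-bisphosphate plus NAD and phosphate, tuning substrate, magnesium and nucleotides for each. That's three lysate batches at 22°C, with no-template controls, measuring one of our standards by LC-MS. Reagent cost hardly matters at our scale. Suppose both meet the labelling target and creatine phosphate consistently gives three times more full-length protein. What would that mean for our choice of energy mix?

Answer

It depends on whether that gap could mislead you about making standards, so start with what your lysate contains. G-25 removes small cofactors along with the light amino acids. Creatine phosphate needs just one enzyme, which you supply, whereas fructose-1,6-bisphosphate needs the surviving glycolytic pathway and a way to reoxidise NADH. Pichia favours respiration, so its extract may be poor at that last step, particularly if some thiamine pyrophosphate has been lost. Your result therefore wouldn't show that glycolysis can never compete. But rescuing it would be a development project whose main reward is cheaper reagents, which you don't need.

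Creatine kinase is usually a rabbit muscle preparation, so it adds unlabelled protein that vacuolar proteases released by bead-beating could turn into light lysine and arginine. The lysate's own proteins could do the same. That would be a serious objection if you had only measured yield, but your scenario has both mixes exceeding 99% incorporation, so any dilution is already within tolerance.

The two mixes also bind magnesium differently and change free phosphate as they run. At a single shared magnesium concentration, that could easily manufacture a threefold difference. You are tuning each separately, though, and consistency across three batches makes a lucky extract an unconvincing explanation. The no-template controls cover background signal in the LC-MS.

Finally, you are testing only one standard. Others will differ in expression and folding, and the ratio may move, but energy supply serves the same translation machinery for all of them. There is no particular reason to expect a threefold advantage in full-length product to reverse, and you'll see each protein's yield when you make it anyway.

So I would take the result at face value and adopt creatine phosphate with creatine kinase at your optimised concentrations. I'd be very comfortable with that choice, and would move straight to producing the standards without further work on the glycolytic mix.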